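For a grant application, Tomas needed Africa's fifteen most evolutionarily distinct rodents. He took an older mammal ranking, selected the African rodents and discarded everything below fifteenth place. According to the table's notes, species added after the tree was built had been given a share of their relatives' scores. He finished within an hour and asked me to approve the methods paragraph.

Sorting the published column is customary, but it handicaps the added rodents. Sharing relatives' scores tends to understate distinctiveness by roughly 30–50%, while tree-derived values can remain dependable. Substituting genus means would risk overstatement instead. Tomas should generate complete dated rodent trees, positioning absent species by taxonomy, and rank median recalculated scores before selecting African species. Without those trees, he should seek independent divergence dates before discarding any added rodent, however low it sits. Not every lab finds the same biases, so he should measure how far each kind of score moves.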